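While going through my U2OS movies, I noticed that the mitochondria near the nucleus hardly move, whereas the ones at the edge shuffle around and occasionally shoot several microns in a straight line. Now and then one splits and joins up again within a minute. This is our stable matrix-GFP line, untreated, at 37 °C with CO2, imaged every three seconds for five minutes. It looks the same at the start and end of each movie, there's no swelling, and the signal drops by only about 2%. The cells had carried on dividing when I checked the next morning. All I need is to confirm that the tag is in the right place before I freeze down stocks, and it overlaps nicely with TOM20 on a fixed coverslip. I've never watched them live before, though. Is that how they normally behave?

Yes, that is how healthy U2OS mitochondria normally behave, and you can go ahead and freeze your stocks.

Mitochondria around the nucleus are crowded and interconnected, so they move little, while those in the thin periphery have more room and are easier to follow. The straight runs are motor-driven transport along microtubules, and splitting and rejoining within a minute is ordinary fission and fusion.

Your imaging conditions look gentle too, given the unchanged morphology, minimal bleaching and continued division. Together with the TOM20 overlap, that gives you what you need to confirm mitochondrial targeting.

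Save a representative movie, its acquisition settings and the TOM20 image with your freezing record. They will make a handy reference for brightness and morphology when someone thaws a vial.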